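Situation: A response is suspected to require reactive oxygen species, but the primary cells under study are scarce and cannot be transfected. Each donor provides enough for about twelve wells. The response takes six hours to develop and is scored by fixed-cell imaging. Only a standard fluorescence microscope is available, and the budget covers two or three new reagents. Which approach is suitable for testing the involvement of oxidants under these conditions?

Use a small pharmacological panel with your existing imaging readout, comparing treatments within each donor. I'd buy PEG-catalase to remove hydrogen peroxide, diphenyleneiodonium (DPI) to inhibit NADPH oxidases and other flavoenzymes, and N-acetylcysteine (NAC) to support thiol defences. Their weaknesses differ, so agreement is more persuasive than any one result.

Run six conditions in duplicate: unstimulated, stimulated, stimulated with each of the three reagents, and stimulated with heat-inactivated PEG-catalase. Match DMSO throughout. Preload PEG-catalase at 250 to 500 U/mL for at least four hours, since uptake is slow. Give fresh NAC at 2 to 5 mM, adjusted to pH 7.4, for one hour, and DPI at about 1 µM for 30 minutes. Keep all three present during the response. Work out handling on a plentiful related cell type, then use the first donor to check tolerance, including reagents without stimulus.

Aim for five or six further donors, score coded images, and treat the donor as the replicate. Record cell counts and nuclear morphology in the same fields, because toxicity can look like inhibition, particularly as DPI also inhibits respiration. Half-area 96-well or 384-well plates may stretch the cells to more conditions.

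Inhibition by active PEG-catalase and at least one other reagent in healthy cells is good evidence that oxidants contribute. An effect of NAC or DPI alone is weak evidence, and a negative panel is inconclusive unless you know that oxidant levels fell. With later donors, try inducing the response in unstimulated cells or rescuing DPI inhibition with 10 to 50 µM hydrogen peroxide in pyruvate-free medium, although a brief bolus may not reproduce a sustained signal.

If you already suspect a source, replace DPI with GSK2795039 (10 to 25 µM) for NOX2 or MitoTEMPO (about 10 µM) for mitochondria. Superoxide dismutase mimics such as MitoTEMPO or propyl gallate can convert superoxide to peroxide, so they may spare or even enhance a peroxide-driven response. If you see an increase, check whether PEG-catalase cancels it. I would skip DCF imaging, which is prone to light-induced artefacts and cannot show that the response needs oxidants.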